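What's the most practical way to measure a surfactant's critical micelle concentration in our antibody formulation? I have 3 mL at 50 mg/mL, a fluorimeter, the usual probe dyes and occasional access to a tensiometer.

I'd use pyrene fluorescence, first in formulation buffer and then in a small series containing antibody. At 50 mg/mL you'll get an apparent CMC, since the protein can bind both surfactant and probe. I'm assuming polysorbate and surfactant-free antibody. If yours already contains it, get material from before its addition, because dialysis and ultrafiltration don't remove it reliably.

In buffer with all the other excipients, prepare twelve twofold dilutions from 1 mg/mL surfactant, plus a zero. Expect a transition around 0.01 to 0.02 mg/mL for polysorbate 80 or roughly 0.06 mg/mL for polysorbate 20, varying with lot and method. Add pyrene to 0.5 to 1 µM, keeping ethanol below 0.5%, and equilibrate for an hour in the dark at 25 °C. Excite at 335 nm and scan 360 to 410 nm with emission slits of 1 to 2 nm. Plot the 373/384 nm intensity ratio against log concentration and fit a sigmoid. Report the midpoint and state that convention, as polysorbate transitions are broad.

Then run ten points with antibody, including a zero and extending well above the buffer transition. At 100 µL each in a quartz microcuvette, duplicates use about 2 mL and leave enough for dye-free blanks and repeats. Add surfactant from 20-fold stocks so that every sample is diluted equally and only slightly. Try the zero and highest points first, because if their ratios barely differ, protein is dominating the probe and you've saved your sample.

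In that case, try Nile red at about 1 µM, exciting at 550 nm and reading near 630 nm. It avoids most protein background, though it also responds to aggregates. Keep the tensiometer for checking the buffer result, since the antibody is itself surface active and obscures the break. If your surfactant is poloxamer 188, micelles are unlikely at normal formulation levels at room temperature, so expect no transition in this range.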